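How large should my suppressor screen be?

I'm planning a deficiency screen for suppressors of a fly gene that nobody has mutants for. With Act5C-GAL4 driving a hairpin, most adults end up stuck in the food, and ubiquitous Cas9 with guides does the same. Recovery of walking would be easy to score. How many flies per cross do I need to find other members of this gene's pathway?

Best answer: Make a germline null before sizing anything. Sick flies get stuck for many reasons, so your hairpin and guides could share that outcome through different side effects, and you would be screening for suppressors of toxicity. Score trans-heterozygotes of two sequenced null alleles at your screening temperature, inverting vials before eclosion. If they cannot walk, screen against that defect. If they walk normally, run each reagent in null and wild-type backgrounds. Protection of the nulls fits genetic compensation. Continued immobility means an artifact, and that reagent cannot anchor your screen.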